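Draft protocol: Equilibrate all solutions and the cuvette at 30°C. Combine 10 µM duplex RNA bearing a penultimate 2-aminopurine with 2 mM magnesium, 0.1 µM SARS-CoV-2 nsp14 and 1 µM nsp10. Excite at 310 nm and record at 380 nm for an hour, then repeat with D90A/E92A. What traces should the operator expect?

Comments: Warm-up drift is unlikely, since everything starts at the assay temperature. Notice, though, that a disabled enzyme will be watched long after a healthy one should finish. Any remaining catalysis keeps adding product throughout that time. Wild type should plateau quickly, but an operator promised a flat mutant trace might reject a sound run as contaminated.

Labs disagree, for unknown reasons, on whether D90A/E92A is dead. With nsp10 and this reporter it can lag and then rise slowly, whereas FRET and gels can show nothing even with ample enzyme. Promise neither shape, and add this pilot:

1. Set zero with substrate lacking enzyme.
2. Keep the full hour, since releasing this reporter takes two excisions and a lag can resemble inactivity.
3. Assay each separately purified subunit alone, including the mutant, and then the mixtures at matched concentrations.
4. Suspect contamination if one component gives a comparable rise. A rise requiring both supports intrinsic activity, without excluding wild-type carryover.
5. Check the same preparation by FRET or gel.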